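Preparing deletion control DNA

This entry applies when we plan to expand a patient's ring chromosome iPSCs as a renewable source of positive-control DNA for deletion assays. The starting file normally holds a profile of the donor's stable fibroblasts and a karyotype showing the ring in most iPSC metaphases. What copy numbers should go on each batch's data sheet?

1. Reserve DNA from the actual batch. Ring-bearing iPSCs can develop losses and gains that the donor profile cannot report and banding can understate.
2. Run a copy-number array on it and compare with the donor, because a visible ring does not establish dosage.
3. Convert each segment's log2 ratio L to C = 2 × 2^L, using a calibrated signal and two-copy reference. This gives the batch average that users will measure.
4. Keep the donor's values where they match. Otherwise, try relabelling first, and switch to a verified clone if the batch no longer suits the assay.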